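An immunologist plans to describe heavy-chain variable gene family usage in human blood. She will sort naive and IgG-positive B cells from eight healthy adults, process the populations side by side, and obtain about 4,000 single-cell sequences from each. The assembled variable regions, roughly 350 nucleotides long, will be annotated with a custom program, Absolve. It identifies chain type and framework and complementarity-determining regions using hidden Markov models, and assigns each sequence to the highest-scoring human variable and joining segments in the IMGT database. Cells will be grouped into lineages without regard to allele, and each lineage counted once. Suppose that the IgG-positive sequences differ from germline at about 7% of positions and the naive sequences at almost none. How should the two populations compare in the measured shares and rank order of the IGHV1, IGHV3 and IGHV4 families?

Let's imagine that the final comparison is wrong, although the sorts were clean and the annotation worked on germline sequences. We would look for something that affects only mutated cells, and the obvious candidate is the highest-scoring gene assignment.

At 7% divergence, we have about 20 substitutions across roughly 300 nucleotides of V segment. That can blur alleles or close relatives such as IGHV3-30 and IGHV3-33. But we are counting families, and these differ at roughly a quarter or more of positions, say 70 to 100 nucleotides. To cross that gap, we would need dozens of changes specifically favouring another family. Even heavily mutated sequences will rarely manage that, and mistakes within a family leave its total unchanged.

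Could those smaller mistakes reach us through lineage counting? Ignoring alleles removes much of the ambiguity, although confusion between sister genes could still split a lineage. With around 4,000 sequences, moving a share by one percentage point takes roughly 50 extra lineages concentrated in one family. Most sampled lineages in healthy blood will be singletons, which cannot split, so we expect little distortion.

We can also work back to recovery, since mutations under V-region primers could lose IgG sequences before the software sees them. Template-switching chemistry would avoid this. Even with V primers, losses would have to be substantial and family-selective to reorder well-separated shares, and nothing here points to that.

So we should expect broadly similar shares and the same rank order in both populations: IGHV3 first at roughly 40–55%, IGHV4 next at 20–30%, and IGHV1 at 10–20%. Selection into the IgG compartment may shift shares by a few points, and IGHV1 and IGHV4 may be close in some donors. The 7% mutation load should not itself create a meaningful difference, so her family-level comparison stands.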